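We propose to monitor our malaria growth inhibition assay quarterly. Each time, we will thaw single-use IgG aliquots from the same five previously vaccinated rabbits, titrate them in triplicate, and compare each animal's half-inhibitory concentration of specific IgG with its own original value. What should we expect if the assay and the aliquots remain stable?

Review. Relying on one fixed reference can hide a dependence on it, as when plankton diets inferred from RNA survive resampling but change with the sequence database. The equivalent danger with rabbits is that identically vaccinated cohorts can differ two- to threefold in antibody potency, so an old cohort makes a poor benchmark for a new vaccine.

That problem arises only when a comparison crosses cohorts. Here each rabbit is compared with itself, and its cohort's contribution is the same every quarter. This is exactly what an archive is good for.

Expect the original values, within ordinary run-to-run scatter. Proceed as written, chart each sample on a log scale, and investigate any sustained shift as assay drift or storage damage.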